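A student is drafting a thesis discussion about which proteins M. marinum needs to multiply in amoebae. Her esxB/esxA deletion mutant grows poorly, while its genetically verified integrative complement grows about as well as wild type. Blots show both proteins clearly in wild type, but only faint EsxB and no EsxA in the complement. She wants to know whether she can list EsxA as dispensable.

1. Can she call EsxA dispensable? No. That assumes the complement lacks EsxA, whereas an amount too small to detect appears able to support roughly normal growth.

2. What do the bands establish? The wild-type band shows only that abundant EsxA is detectable. Faint EsxB indirectly suggests some EsxA, because they are coexpressed.

3. What should she write? She should state that restoring both genes rescued growth while EsxA remained below detection. Low production is inferred and the minimum requirement is unknown. Diluting wild-type lysate would reveal how much her blot could miss.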